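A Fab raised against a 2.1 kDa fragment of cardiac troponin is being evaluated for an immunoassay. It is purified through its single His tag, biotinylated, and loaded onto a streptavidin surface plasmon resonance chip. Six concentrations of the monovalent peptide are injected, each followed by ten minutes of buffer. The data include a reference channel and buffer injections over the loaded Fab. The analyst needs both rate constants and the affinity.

The choice of analysis depends on what holds the Fab in place. When a single His tag holds it on an anti-His chip, antigen binding can apparently trigger extra Fab release, which antigen-free blanks cannot correct. Curves then sag or end below baseline, and the phases need separate fits.

Here the His tag served only for purification. Biotin and streptavidin provide a stable attachment, so the standard analysis applies.

Subtract the reference channel and then the buffer blanks. Confirm that the peptide does not bind the reference and that no downturns or negative tails grow with concentration. Then fit the complete curves globally to the 1:1 model:

dR/dt = ka × C × (Rmax − R) − kd × R

R is the response, Rmax is the surface capacity, and C is the molar peptide concentration, which is zero during dissociation. Share ka, kd and Rmax across curves, and let dissociation decay to zero. Check that residuals scatter randomly, calculate KD = kd/ka, and report the values as those of a biotin-captured Fab.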